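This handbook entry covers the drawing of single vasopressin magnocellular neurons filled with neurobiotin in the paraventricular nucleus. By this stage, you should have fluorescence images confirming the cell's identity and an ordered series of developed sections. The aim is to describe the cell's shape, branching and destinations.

1. List every process leaving the soma and proximal dendrites, because several may be axon-like.
2. Follow each completely before naming it. Stopping at one axon turns any others into false dendrites.
3. Tally main axons, independent axon-like processes, collaterals and ambiguous beaded processes separately, since a branch is not a new origin and beads alone prove little.
4. Search beyond myelinated tracts, because lost label can reappear. Mark such connections as inferred.
5. Verify each origin through focus. Evidence for extra axons is limited, and your cell may have none.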